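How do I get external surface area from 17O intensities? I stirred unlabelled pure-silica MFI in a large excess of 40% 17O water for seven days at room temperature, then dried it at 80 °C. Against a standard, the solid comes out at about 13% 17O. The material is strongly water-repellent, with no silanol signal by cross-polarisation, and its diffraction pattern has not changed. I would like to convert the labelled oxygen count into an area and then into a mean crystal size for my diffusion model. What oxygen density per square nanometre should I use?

No surface density will make that conversion valid, because the label is not confined to the surface. Filling these pores takes high pressure, but exchange needs only a little water inside, probably clustered at defects. Framework bonds then break and re-form within hours, even when silanols are undetectable. Diffraction and 29Si spectra can look much the same afterwards.

Calculate the exchanged fraction instead, using f = (x − x0)/(xw − x0). Here x is the final framework enrichment, x0 is the initial enrichment and xw is that of the water. With natural abundance near 0.04%, you have (13 − 0.04)/(40 − 0.04), or about 0.32. Roughly a third is reasonable for MFI after a week of stirring, and pure-silica frameworks span roughly 10–50%, depending on the preparation.

Assigning all that oxygen to the exterior would give a hugely inflated area, crystals that are far too small and a wrong diffusion length. Measure crystal size by electron microscopy. To confirm that your label occupies framework bridges, record a triple-quantum MAS spectrum, which excludes mobile water.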